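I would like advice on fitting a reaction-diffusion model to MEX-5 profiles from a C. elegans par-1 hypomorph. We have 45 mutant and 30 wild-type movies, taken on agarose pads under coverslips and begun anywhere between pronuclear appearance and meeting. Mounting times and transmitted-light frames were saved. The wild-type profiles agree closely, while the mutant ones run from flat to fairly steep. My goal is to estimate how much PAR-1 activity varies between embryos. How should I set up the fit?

Each profile records both an embryo's genotype and its history on the slide. Your older zygotes polarized in the uterus, whereas your youngest did so while compressed. That can make weak par-1 mutants variable while leaving wild type largely unaffected, so tight controls are no reassurance. A fit to all the movies would count any such scatter as variation in kinase activity. Settle the inputs first.

1. Hide the fluorescence and use your times and transmitted-light frames to establish each embryo's stage at coverslip contact.
2. In both genotypes, retain only those in which maternal pronuclear migration was underway or complete. Two visible pronuclei are insufficient. Drop uncertain cases and those that began migrating on the slide.
3. Replace the losses. With the microscope and a 2% agarose pad ready, dissect in M9, mount promptly, note the contact time, and stage at once, recording the delay. If all are too young, dissect again.
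4. Take midplane profiles at nuclear envelope breakdown. Treat pronuclear meeting as a separate dataset, because shallow gradients may decay during mitosis.
5. Average across a broad axial stripe and express position as a fraction of length. Calculate (A − B)/(P − B) from fixed anterior and posterior windows, A and P, and untagged-embryo background, B. Embryos depleted of PAR-1 by RNAi should lie near one.
6. Graph this ratio against mounting stage. If the earliest retained mutants differ in level or spread, tighten the cutoff for both genotypes and verify it with new recordings.
7. Now fit each retained profile with the same fixed parameters, letting activity vary. The resulting spread still includes measurement noise.

The evidence for this sensitivity is a practical observation in one phosphorylation-site mutant. Its magnitude, direction and mechanism are unknown, so there is no correction term to add to your model. Your clearly early mounts offer a check: compare their mean and spread with those of the late mounts at the same measurement stage.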